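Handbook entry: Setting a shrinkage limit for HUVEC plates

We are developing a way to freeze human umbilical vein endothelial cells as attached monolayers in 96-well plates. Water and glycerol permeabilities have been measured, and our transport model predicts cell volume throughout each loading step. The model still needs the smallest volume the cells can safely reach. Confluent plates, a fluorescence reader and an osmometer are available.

Measure the limit with both sucrose and NaCl. Sugar may seem to isolate the effect of volume, yet it can injure attached endothelium more than salt at equal nominal osmolality. Sucrose alone may give too strict a limit, and salt alone may give one that is unsafe in sugar solutions.

1. Make both series in one isotonic HEPES-buffered saline containing calcium and magnesium, so that only the added solute differs. Cover 500 to 4000 mOsm/kg in steps of 500.
2. Weigh solutes per kilogram of water. At molality m, sucrose adds about m(1 + 0.095m) Osm/kg, and NaCl adds 1.85m to 2.0m, rising with concentration. Reaching 1500 mOsm/kg takes about 375 g or 38 g, respectively.
3. Verify by osmometry, because mismatched solutions can mimic a solute effect.
4. Take a baseline resazurin reading to allow for uneven seeding. Apply both series side by side for 15 minutes, restore isotonic buffer, and culture for 24 hours to reveal delayed death. Read again.
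5. Divide each final-to-initial ratio by that of identically washed isotonic controls. This yield allows for growth and handling.
6. Fit each solute separately to Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic and A, B and C are fitted.
7. Compare the curves. Agreement supports shrinkage as the cause. Divergence suggests something more, so recheck osmolalities and look for detachment.
8. Choose an osmolality below any appreciable fall in the worse curve, so that both solutes support it. Divide isotonic osmolality by this value to obtain the minimum relative osmotically active volume.
9. Confirm with the full glycerol procedure. Test swelling and toxicity separately, since this assay covers neither.

Evidence for the solute difference is thin and varies between labs, so establish its size and direction in our cells.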